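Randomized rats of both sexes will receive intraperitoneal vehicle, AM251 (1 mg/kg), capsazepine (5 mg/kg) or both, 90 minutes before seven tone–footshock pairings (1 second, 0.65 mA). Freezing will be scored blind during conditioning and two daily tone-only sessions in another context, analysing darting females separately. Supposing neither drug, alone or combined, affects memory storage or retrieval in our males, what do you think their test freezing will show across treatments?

In cued fear conditioning, later freezing depends on how strongly the tone and shock were associated during training, and on how well that association is stored and retrieved. Testing in another context largely isolates the response to the tone. Because the drugs are given before training, they are present while the shock is experienced.

AM251 blocks CB1 receptors and capsazepine blocks TRPV1 channels, and both targets take part in pain signalling. It is therefore reasonable to ask whether treated rats might feel the shock differently and freeze differently later, even with memory intact. For that to happen, the drugs would need to change the shock's aversiveness enough to alter what is learned over seven pairings.

That is unlikely here. Footshock excites sensory axons electrically, largely bypassing the TRPV1 transduction used for heat and capsaicin, so capsazepine should do little to blunt it. CB1 blockade can reduce stress-induced analgesia, but a modest dose of AM251 should have little effect on the immediate response to a brief shock. Moreover, 0.65 mA is well above the threshold for a rat to react, and seven pairings usually bring conditioning near its plateau. A small shift in sensitivity would matter much more with a single, marginal shock. The blind scoring during conditioning will also show whether the groups acquire freezing at similar rates.

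With storage and retrieval unaffected, the males should show similar test freezing after vehicle, AM251, capsazepine or the combination. All four groups should freeze relatively little before the first tone in the new context, freeze strongly to the early tones, and then freeze less as unreinforced tones are repeated. On the second day they should show some recovery at the start but less freezing overall, with treatment differences no larger than ordinary variation between animals.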